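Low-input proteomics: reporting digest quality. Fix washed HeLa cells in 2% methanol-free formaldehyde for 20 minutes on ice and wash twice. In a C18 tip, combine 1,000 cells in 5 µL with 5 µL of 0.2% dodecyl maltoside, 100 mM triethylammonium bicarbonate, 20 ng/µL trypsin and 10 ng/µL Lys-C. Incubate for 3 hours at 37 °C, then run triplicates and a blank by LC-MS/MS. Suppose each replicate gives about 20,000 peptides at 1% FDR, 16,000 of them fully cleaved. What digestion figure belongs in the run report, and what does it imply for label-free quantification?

Of 20,000 identified peptides, 16,000 are fully cleaved, leaving 4,000, or 20%, with at least one missed cleavage.

Formaldehyde reacts with lysines, so could fixation have blocked the cutting sites? Extensive blocking would give few identifications and a high share of missed cleavages. Twenty minutes on ice is a mild fixation, however, and many early adducts reverse after washing and dilution. The enzymes are also plentiful, with 100 ng of trypsin and 50 ng of Lys-C for roughly 200 ng of protein. Most directly, any effect on the detected peptides is already included in the 20%, which falls within the roughly 10 to 25% usual for unfixed digests.

Missed cleavages split some signal between peptide forms, but a similar proportion in every replicate makes this largely cancel in relative comparisons, especially when several peptides contribute to each protein.

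Report 80% fully cleaved peptides and 20% with missed cleavages, by peptide count. This is a normal, consistent digest, suitable for label-free quantification across samples prepared the same way.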